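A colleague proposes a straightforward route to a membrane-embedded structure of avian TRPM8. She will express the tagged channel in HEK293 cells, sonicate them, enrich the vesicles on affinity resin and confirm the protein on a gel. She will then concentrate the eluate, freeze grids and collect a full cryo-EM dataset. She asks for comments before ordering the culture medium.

The plan is sound as far as elution, but it goes to grids one step too soon. A gel can confirm the channel without showing how well it will image, and these vesicles yield poor signal-to-noise when affinity capture is the last purification. Size exclusion makes a large difference to contrast and sample distribution.

She should reduce the eluate to 0.5 ml, spin it for 2 minutes at 10,000g in the cold, and load the supernatant on a Superose 6 Increase 10/300 in elution buffer. The fraction to retain is the void, near 8.5–9 ml. She should bring it to about 30 µl in a 100 kDa filter and freeze it right away.

Her methods section should not claim that the step works by removing contaminants, since changes in ice thickness or spreading could also explain the gain. Nor should she promise the same benefit for other proteins, where it is unproven. I recommend going ahead with the column added.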